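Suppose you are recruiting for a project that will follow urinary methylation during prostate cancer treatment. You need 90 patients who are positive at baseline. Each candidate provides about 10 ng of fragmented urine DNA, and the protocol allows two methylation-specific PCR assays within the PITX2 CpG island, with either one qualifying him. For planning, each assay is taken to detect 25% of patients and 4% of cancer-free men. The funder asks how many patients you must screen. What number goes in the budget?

Many of you will say 360, reasoning that one island means one set of positive patients. But think about the molecules. Ten nanograms is about 3,000 genome copies. Conversion destroys many, only a portion enters the reaction, and few of those come from tumor. The regions have been broken apart, and the converted strands no longer match. One assay can therefore receive a template while the other receives none. That still happens after a rectal exam, and nested PCR cannot fix it.

So begin with independence. Using proportions, U = a + b − ab, which is about 0.44. Now give back a little, since both assays depend on how much the tumor sheds. Take the better single rate, M, and calculate M + k(U − M), with k near 0.7. You get about 0.38. Divide 90 by that, and you need to screen roughly 240 patients. Your screening budget has just fallen by a third.

There is a price. Put the 4% rates through the same formulas, and nearly 7% of cancer-free men come up positive. More of those background signals can enter your study too.

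At the bench, use short amplicons in separate parts of the island, preferably on opposite strands. Test everyone with both, accept either, and record the stronger signal. In a panel score, the island still gets one vote.

Before committing the money, remember that 0.7 comes from limited evidence, and individual pairs vary widely. Run a pilot on patient urine, because cell lines won't mimic its fragmentation. Measure each assay's rate and the combined rate C, then solve k = (C − M)/(U − M). Bootstrap the patients and carry that uncertainty into your screening total. Keep both assays if the extra recruits justify the false positives, and confirm that any panel cutoff still meets your specificity target.

Finally, sampling is plausible but unproven, since patchy methylation, strand effects and assay error could contribute. To check, repeat one assay on a fresh aliquot and see whether it finds as many new patients.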